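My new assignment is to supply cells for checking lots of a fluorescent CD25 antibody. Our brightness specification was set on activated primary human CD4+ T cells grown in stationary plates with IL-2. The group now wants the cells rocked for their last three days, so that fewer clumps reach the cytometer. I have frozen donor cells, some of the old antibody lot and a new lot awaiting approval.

Ordinarily I would judge the new lot against the existing specification, but that could fail a good antibody. Days of rocking can lower CD25, along with ICAM-1, on activated cells despite added IL-2. Reports are few and conflicting, so I will check our cells first. I will split each donor's activated batch between identical rocked and stationary plates, stain with the old lot, and calculate log2(rocked / stationary) from live singlet intensities, expecting a negative value. Then I will compare the two lots only on cells from the same culture.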